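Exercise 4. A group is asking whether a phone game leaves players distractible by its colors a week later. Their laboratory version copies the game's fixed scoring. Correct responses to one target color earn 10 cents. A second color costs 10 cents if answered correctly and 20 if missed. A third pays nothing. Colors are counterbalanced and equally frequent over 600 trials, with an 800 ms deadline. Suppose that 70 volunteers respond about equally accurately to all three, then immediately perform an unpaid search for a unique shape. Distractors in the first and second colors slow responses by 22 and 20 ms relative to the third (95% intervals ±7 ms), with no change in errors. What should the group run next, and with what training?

The second color is the one that makes me pause. Answering it correctly loses 10 cents and missing it loses 20, so a correct response is worth 10 cents, just as it is for the first color. The similar slowing could therefore reflect either attention to gains and losses alike or attention to whatever is worth answering correctly.

That would matter if the group were asking whether loss itself attracts attention. But they are asking whether this game leaves players distractible, and these are the game's rules. Making the loss unavoidable would help separate the mechanisms while training people on a different game.

Could the immediate effect be misleading in some other way? Counterbalancing deals with one hue being more conspicuous, and equal frequency deals with familiarity. The unpaid color was also a target, answered about equally accurately, so practice at selecting it is reasonably matched. Unchanged search errors give no sign that people traded speed for accuracy. Both effects sit well clear of zero, although the 2 ms between them tells us little.

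What remains untested is the week. Recalling the same 70 people is tempting, but they have already seen the colors in an unpaid search, which may have weakened the associations or taught them to ignore those distractors. A small effect on their return could reflect that exposure as well as forgetting.

The effect may also shrink with time. The present intervals imply a standard deviation of about 30 ms for the individual differences. If that holds, 100 volunteers would give intervals near ±6 ms and roughly a nine in ten chance of detecting a given color's effect if it had halved.

I would train about 100 new volunteers with exactly the same scoring, 600 trials and 800 ms deadline, then give them the unpaid search for the first time seven days later, comparing each of the first two colors with the third. I am confident that this is the right training for their question. I expect some slowing to survive, but am much less sure of that.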